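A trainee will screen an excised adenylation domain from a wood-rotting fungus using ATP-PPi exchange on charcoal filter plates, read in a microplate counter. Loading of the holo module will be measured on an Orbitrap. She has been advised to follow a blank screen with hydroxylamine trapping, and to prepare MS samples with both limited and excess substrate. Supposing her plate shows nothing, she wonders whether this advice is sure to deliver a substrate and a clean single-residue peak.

Question 1. Is trapping certain to find her substrate?

No, but it is the right next step. A functional domain can give no exchange signal yet reveal its substrate by trapping, as happens in vitro with a fungal glycine-activating module. Filter plates change nothing about this, since labelling ATP still requires the reverse reaction. The silence could mean that adenylation does not reverse, or that exchange is too slow for a shorter assay with less enzyme. Trapping needs only forward adenylation and should help in both cases. It cannot rescue dead protein or supply a substrate missing from the panel.

Question 2. How should she run and interpret it?

She combines 150 µL of 50 mM Tris, 30 mM MgCl2, 300 mM hydroxylamine and 10 mM substrate with 150 µL of 100 mM Tris, 20 mM ATP and 20 µM enzyme, everything at pH 8.0. After 16 h at 30 °C, she adds 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl. She spins at 17,000g for 5 min and reads 200 µL at 540 nm against blanks. Colour from the iron-hydroxamate complex identifies an activated substrate. Another blank calls for a repeat alongside a known active domain and its substrate. If only that control responds, she revisits her construct and panel.

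Question 3. Will limiting substrate guarantee one peak?

It will not guarantee one. With excess substrate, that glycine-activating module attaches several residues within minutes, hiding the single-residue shift on any spectrometer. Limiting substrate largely restores the shift, which equals the amino acid mass minus water, but it also understates real chain-building activity.

She should therefore incubate two samples of 100 µM holo protein, including the carrier domain, for 10 min at 25 °C in magnesium-containing buffer. One receives two equivalents each of amino acid and ATP, and the other receives 1 mM amino acid and 5 mM ATP. She should use the first to confirm her trapping hit and the second to assess chain building.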